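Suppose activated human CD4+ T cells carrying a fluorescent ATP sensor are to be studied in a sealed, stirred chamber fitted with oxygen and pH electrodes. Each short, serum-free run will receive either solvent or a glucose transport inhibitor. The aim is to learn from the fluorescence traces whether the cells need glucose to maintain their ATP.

ATP comes from both glycolysis and respiration, so a falling signal cannot identify which supply failed. Low dosing does not settle it: in such cells and conditions, WZB117 reduces respiration at 1 µM, a hundredth of the dose that fully blocks glycolysis. Since outcomes differ by laboratory, measure both supplies in your preparation.

The oxygen slope reports respiration. Blocked import can affect that slope only when glucose is present. Therefore start without glucose, serum or bicarbonate, providing 1 mM glutamine. Record a baseline, then 24 minutes with solvent or 1, 5, 12.5, 25, 50 or 100 µM inhibitor in separate runs, ensuring oxygen is not exhausted.

Acid has several sources. Therefore isolate the glycolytic part by adding 1 g/L glucose and reversing the extra acidification with 4.5 g/L 2-deoxyglucose.

Glucose itself lowers respiration. It follows that a suitable dose matches time-matched solvent oxygen use before glucose and never falls below it afterwards, while removing most extra acidification and sparing viability. Interpret ATP traces at such doses only. If there are none, try withdrawing and restoring glucose.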